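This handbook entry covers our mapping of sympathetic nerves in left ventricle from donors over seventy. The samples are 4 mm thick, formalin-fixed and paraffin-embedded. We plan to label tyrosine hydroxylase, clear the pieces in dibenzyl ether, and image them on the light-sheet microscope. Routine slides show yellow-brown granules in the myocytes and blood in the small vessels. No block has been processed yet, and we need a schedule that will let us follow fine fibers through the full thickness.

Quench with copper sulfate before the tissue meets any antibody. Quenching after staining costs little on slides, but in cleared blocks it suppresses the label along with the pigment, and washing may not bring faint fibers back.

Shake gently at room temperature unless a step says otherwise.

1. Deparaffinize and rehydrate. Dehydrate through graded tetrahydrofuran (THF), delipidate overnight in 2:1 dichloromethane:THF, and rehydrate. Alcohols can leave large pieces opaque.
2. Bleach in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in darkness, then give two one-hour PBS washes. This reduces pigment, although lipofuscin and blood often remain bright enough to mimic labeling.
3. **Incubate for three hours in darkness in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5.** Copper probably harms bound fluorophores, and none are present yet. The suppression survives weeks of processing, so there is no reason to postpone it.
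4. Give two one-hour PBS washes and an overnight wash to remove free copper.
5. If the antibody was weak in a pilot, retrieve with 10–30% formic acid for three hours and wash. Hot citrate or Tris-EDTA can destroy blocks.
6. Permeabilize, block, and label at 37°C for up to four weeks. Gradual dosing helps prevent a bright rim and dark core. For 1:200 over two weeks, add four 1:800 doses half a week apart.
7. Wash, dehydrate in THF, delipidate in dichloromethane, and clear in dibenzyl ether to make the piece transparent.

The evidence for this order is qualitative and other labs' results are mixed, so validate it on spare ventricle. Image matched pieces with and without copper, including no-primary controls, at identical settings. Measure background and background-subtracted signal separately at the surface and center. The granules should fade while the nerves stay bright.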